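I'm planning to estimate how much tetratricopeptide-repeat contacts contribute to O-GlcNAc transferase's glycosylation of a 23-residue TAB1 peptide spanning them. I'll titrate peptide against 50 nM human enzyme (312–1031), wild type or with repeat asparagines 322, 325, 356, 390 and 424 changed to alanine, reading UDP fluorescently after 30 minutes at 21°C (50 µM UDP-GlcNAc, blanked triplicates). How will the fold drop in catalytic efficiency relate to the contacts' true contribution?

The comparison requires that the substitutions mainly remove peptide contacts and that fluorescence tracks transfer equally for both enzymes. Five alanines could conceivably damage folding or catalysis. However, these asparagines line the inner surface of the repeat superhelix, away from the catalytic residues and largely outside the hydrophobic packing. Mimicking a severalfold effect would require most of the protein to be inactive, which is unlikely at 21°C for a soluble, well-behaved preparation. Similar activity on a short peptide confined to the active site would confirm this.

UDP is both the measured product and a potent inhibitor, so the faster wild type could slow itself more. At roughly one turnover per minute, 50 nM enzyme makes 1.5 µM UDP in 30 minutes, enough for some inhibition despite competition from 50 µM donor. This chiefly flattens the top of the titration, lowering apparent kcat and Km together. Their ratio comes from the initial slope, where little UDP accumulates, so the bias should be modest if low peptide concentrations are well sampled. A shorter incubation would reveal any important curvature.

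The remaining components mainly contribute background. Donor can carry UDP or hydrolyse slowly, and peptide or buffer can affect the probe, but matched blanks and UDP standards address these effects. Plastic adsorption should be similar for the two proteins. Background would dominate only if the mutant signal approached the blank, in which case the drop becomes a lower bound.

The fold drop in kcat/Km should therefore be a reasonable estimate of these contacts' contribution, perhaps slightly conservative because of UDP inhibition. A tenfold drop would correspond to about 1.3 kcal/mol. That value describes the five side chains' combined contribution to binding and positioning this peptide for transfer, with other repeat contacts still in place.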